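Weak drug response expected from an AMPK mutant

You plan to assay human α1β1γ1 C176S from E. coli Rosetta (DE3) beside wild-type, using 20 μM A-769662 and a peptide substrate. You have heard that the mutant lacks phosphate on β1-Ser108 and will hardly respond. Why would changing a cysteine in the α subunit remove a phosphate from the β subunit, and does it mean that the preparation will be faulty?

Wild-type AMPK autophosphorylates Ser108 during bacterial expression, reaching roughly 60%, while C176S emerges with none detectable. That phosphate stabilises the drug-binding pocket, so its absence weakens the response to A-769662 or salicylate alone. The mutant is still activatable.

Why the phosphate is missing is unsettled. Oxidation of Cys176 may allow wild-type to autophosphorylate without Thr172 phosphorylation. Alternatively, serine may directly reduce the enzyme's weak basal activity. The two levels also come from separate preparations and measurements, so culture or detection differences could contribute. None of this changes what you should do.

Purify the pair in parallel and blot for pSer108, pThr172 and total β, using CaMKK2-treated wild-type as a positive control. Confirm that the mutant works by adding A-769662 together with AMP, which should activate it synergistically. Then try dephosphorylating both proteins or, for activated enzyme, incubating both with CaMKK2 and MgATP until the two sites plateau. Verify occupancy by mass spectrometry where possible.

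Keep the preparation, and compare it with wild-type only after their phosphorylation matches.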